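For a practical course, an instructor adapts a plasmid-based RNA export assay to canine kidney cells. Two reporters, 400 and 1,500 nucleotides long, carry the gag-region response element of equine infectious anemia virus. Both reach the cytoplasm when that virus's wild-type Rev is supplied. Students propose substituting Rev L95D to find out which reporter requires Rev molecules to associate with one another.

**What would their proposal reveal?**

It would reveal little. L95D disrupts both multimerization and nuclear localization, so both reporters should fail regardless of their requirements.

**What should they transfect instead?**

They should use L95D carrying a C-terminal SV40 nuclear localization signal, accepting incomplete rescue of localization, or normally localized E109K, accepting residual self-association. They should verify nuclear staining and compare export with wild-type and no-Rev samples.

**If the shorter reporter stays active, can they skip the longer?**

No. Dependence generally rises with length, without a universal threshold, so each transcript needs testing.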